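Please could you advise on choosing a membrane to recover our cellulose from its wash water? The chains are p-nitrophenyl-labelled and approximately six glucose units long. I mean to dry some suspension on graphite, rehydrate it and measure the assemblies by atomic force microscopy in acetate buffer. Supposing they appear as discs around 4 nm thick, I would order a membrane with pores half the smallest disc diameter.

Do not order from those diameters. In liquid imaging after drying, this cellulose gives round features on graphite that the tip cannot follow well. On mica it gives measurable sheets. Single sheets are also around 4 nm thick, so the height you expect would say nothing about whether the diameters are sound.

Spread 60 µL at about 4 mg/mL on about 1 cm² of freshly cleaved mica and air-dry for 16 hours at room temperature. Rinse with deionised water, gently blow off droplets with carbon dioxide and border with nail polish. When it has set, add 220 µL of 50 mM sodium acetate, pH 5.0. Use tapping mode with a probe of about 0.25 N/m and 5 nm tip radius. Measure isolated sheets whose outlines hold on rescanning, trying less force first if they do not.

Those widths describe mica-bound, dried and rehydrated sheets, and the wash water could hold other assemblies. Use the widths to shortlist membranes, then filter a small portion and choose the one that retains your cellulose.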